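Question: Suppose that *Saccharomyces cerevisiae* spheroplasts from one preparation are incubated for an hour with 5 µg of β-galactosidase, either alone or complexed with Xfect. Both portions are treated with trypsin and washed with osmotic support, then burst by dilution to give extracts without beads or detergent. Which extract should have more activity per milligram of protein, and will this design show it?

Model answer: A barrier is being removed ahead of delivering a large cargo. That can be wasted labour when the carrier succeeds with the barrier in place, and it invites the false conclusion that removal made entry possible. Indeed, Xfect delivers this enzyme about equally into intact yeast and spheroplasts, for unknown reasons.

To mislead us, however, that fact would have to bear on the comparison. Both portions here lack walls, and only the peptide differs. However well intact cells might have loaded, the ranking stays the same. Nor is the digestion wasted, since walled cells would not burst on dilution.

The Xfect extract should have more activity, because the peptide carries enzyme inside, beyond the reach of trypsin. Run the experiment on spheroplasts as described, and attribute the difference to the peptide.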